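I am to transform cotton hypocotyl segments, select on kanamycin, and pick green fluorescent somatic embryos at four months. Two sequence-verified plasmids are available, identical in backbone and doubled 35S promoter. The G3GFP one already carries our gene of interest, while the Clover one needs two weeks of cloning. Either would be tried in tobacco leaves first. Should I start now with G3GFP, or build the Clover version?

A faulty cassette is the obvious worry, but both plasmids have been sequenced.

What bothers me more is that I would approve a marker in one kind of cell and depend on it in another. Brightness belongs to a marker and its surroundings together, so two that look equal at the outset can separate once the cells develop. An early test cannot reveal that.

My early test is the tobacco leaf, and my real decision comes in a cotton embryo. If the signal weakens in between, I will throw away transformed embryos as escapes, or blame silencing and rebuild a perfectly good promoter.

I couldn't reason out which protein is at risk, but for cotton it is known. G3GFP and Clover are both bright in tobacco and callus, yet G3GFP turns pale in somatic embryos while Clover, like sfGFP, stays strong. Nobody knows why. The doubled 35S promoter can clearly work at that stage, since it drives the bright ones too. The ranking is qualitative and rests on one cultivar, but it justifies spending two weeks to protect four months.

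I'll build the Clover version and use tobacco only to confirm that it works. Then I'll image several independent lines as callus and again as stage-matched embryos, with fixed settings and empty-vector background subtracted. Dim material gets PCR and a western blot before I call it untransformed or silenced.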